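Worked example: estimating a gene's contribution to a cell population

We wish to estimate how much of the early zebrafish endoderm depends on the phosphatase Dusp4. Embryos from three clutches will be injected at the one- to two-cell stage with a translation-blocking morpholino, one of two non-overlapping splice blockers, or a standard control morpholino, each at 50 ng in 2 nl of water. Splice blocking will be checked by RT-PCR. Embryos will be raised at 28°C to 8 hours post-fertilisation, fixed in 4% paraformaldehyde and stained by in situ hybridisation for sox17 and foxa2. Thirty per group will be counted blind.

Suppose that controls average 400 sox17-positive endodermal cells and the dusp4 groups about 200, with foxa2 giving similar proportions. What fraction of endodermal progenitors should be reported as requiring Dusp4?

The arithmetic gives 50%, but attributing that to Dusp4 depends on the embryos being otherwise normal, and the dose makes that doubtful. Zebrafish morpholinos are usually used at roughly 1–10 ng. Your 50 ng in 2 nl is about a 3 mM solution, and at that dose off-target binding, p53 activation, developmental delay and abnormal gastrulation are likely.

Agreement among three morpholinos would normally be reassuring, but at this dose each can reduce cell counts through its own toxicity. The standard control is a comparatively benign sequence and cannot report the others' off-target effects. RT-PCR shows that splicing was blocked without showing why cells are missing, and sox17 and foxa2 would fall together under either explanation.

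The timing makes this particularly serious. At 8 hours, endodermal cells are still increasing in number and spreading out from the margin. Embryos that are delayed or have stalled in epiboly will have fewer cells, packed more closely and harder to count. Delay and general toxicity together could plausibly account for much or all of a 200-cell deficit. A real contribution from Dusp4 is reasonable, since it restrains Erk signalling, which opposes endoderm specification, but this design cannot separate the two.

I wouldn't report any fraction as requiring Dusp4 from these data. They show only that 50 ng injections halved the marker-positive count at 8 hours. Titrate each morpholino to the lowest effective dose, probably a few nanograms, fix at a matched morphological stage such as 75% epiboly, and test rescue with morpholino-resistant dusp4 mRNA. Ideally, compare with a dusp4 mutant, allowing for maternal product and compensation. Knocking down p53 alone would not exclude the other artefacts. A deficit that survives those tests can be reported as the net reduction in endodermal cell number caused by loss of Dusp4.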